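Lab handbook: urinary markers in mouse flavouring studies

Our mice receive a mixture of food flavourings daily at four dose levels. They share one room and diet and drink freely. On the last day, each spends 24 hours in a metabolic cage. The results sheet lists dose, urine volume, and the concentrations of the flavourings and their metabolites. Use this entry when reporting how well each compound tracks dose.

Uniform housing and full-day collection probably average out much of the dilution already. Converting to amount excreted can therefore weaken most of a panel's dose correlations.

1. Start with concentration, because measured volumes carry collection error.
2. Fit concentration × volume against dose for each analyte too, because evidence is thin and comes from rats. Even polar metabolites may gain only a few hundredths in R², or lose.
3. Bootstrap mice within dose groups, and switch only if the R² gain is convincing, because small differences arise by chance.
4. Investigate absorption, metabolism and assay recovery when fits stay poor, because volume corrects none of these.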